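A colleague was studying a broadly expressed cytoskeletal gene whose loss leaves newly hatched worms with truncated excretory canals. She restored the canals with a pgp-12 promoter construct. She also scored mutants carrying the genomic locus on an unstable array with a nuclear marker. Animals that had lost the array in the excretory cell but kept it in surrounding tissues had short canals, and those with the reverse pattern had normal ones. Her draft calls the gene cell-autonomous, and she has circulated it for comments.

The conclusion is justified, and she can keep the wording.

A reviewer should hesitate when a claim about a hatching phenotype depends entirely on pgp-12 or glt-3 rescue. Despite their reputation for specificity, both promoters drive reporters in additional tissues in the embryo, when canal extension begins. The product might then be working from another cell. The remedy in that situation is to examine the driver in whole embryos and confirm the result with a cleaner promoter, such as that of T28H11.8, or with depletion confined to the cell.

Her array-loss experiment removes that concern. It is a mosaic analysis, in which inheritance of the array determines which cells have the gene, so it makes no assumption about where pgp-12 is active. Canal length follows the genotype of the excretory cell in both directions, and wild-type neighbors cannot compensate for its loss.

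She should present the mosaic classes next to the promoter rescue, explain how she identified the marked cells, and submit as planned. Additional driver or degron strains are unnecessary for this claim.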